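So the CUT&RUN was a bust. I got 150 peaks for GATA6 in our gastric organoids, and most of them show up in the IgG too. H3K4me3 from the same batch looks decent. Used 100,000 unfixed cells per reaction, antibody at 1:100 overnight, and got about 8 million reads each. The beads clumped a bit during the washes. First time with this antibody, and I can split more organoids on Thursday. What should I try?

The GATA6 antibody is my first suspect. Decent H3K4me3 shows that the basic chemistry works, although that abundant mark tolerates conditions that defeat transcription factors. Deeper sequencing won't rescue peaks shared with IgG.

For your next batch, I'd change these things, in order of priority.

- Compare your antibody at 1:50 with a second one that has convincing GATA6 CUT&RUN or ChIP data. Before Thursday, stain the organoids for nuclear GATA6, since absent staining with both would make me check expression first.
- Increase to 250,000 to 500,000 cells per reaction if possible, because transcription factors give low yields.
- Test both antibodies on native cells and cells fixed in 0.1% formaldehyde for one to two minutes, which can retain loosely bound factors. Include matched IgG controls and H3K4me3, and reverse crosslinks before purification.
- Reduce clumping by removing Matrigel thoroughly, dissociating gently and straining. Slight clumping is common, but if it worsens, use the lowest digitonin concentration that permeabilises about 95% of cells.

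Preserve short fragments during library cleanup, and try calling peaks on those under 120 bp, including in your existing data. Success means enrichment over IgG with GATA motifs.

A GATA6-rich line such as AGS makes a useful control. If only that works, focus on organoid preparation and expression. If everything fails, move to crosslinked ChIP or tagged GATA6.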